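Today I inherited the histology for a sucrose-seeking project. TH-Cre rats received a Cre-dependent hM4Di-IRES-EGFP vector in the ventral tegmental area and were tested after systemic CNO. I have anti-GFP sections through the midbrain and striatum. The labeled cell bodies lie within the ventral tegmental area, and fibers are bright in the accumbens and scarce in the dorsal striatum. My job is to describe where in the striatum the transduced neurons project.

An axon stain shows the distribution of whichever protein the antibody recognizes. When that protein is a receptor fused to a tag, axons carrying little receptor can go unseen, although systemic CNO still acts on their cell bodies. The manipulation then looks narrower than it is, and an unfused reporter is needed to map the projections.

In our vector, the IRES means that EGFP is translated as a separate protein. It spreads through the cytoplasm regardless of where hM4Di is delivered, and EGFP is what we stained. These sections already provide a cell-filling map, so I can read them in the usual way without another tracing cohort.

I will outline the accumbens and dorsal striatum at matched levels, image them with the same settings, subtract background and compare fiber density within each rat. I will show the injection sites alongside.

If the pattern holds across animals, I will write: "Within the striatum, the transduced neurons projected predominantly to the accumbens." That answers the anatomical question I was given.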